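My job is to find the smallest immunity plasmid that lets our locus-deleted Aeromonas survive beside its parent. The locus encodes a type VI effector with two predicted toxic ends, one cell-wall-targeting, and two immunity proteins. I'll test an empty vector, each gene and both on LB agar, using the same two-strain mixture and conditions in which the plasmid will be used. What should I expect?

I'll be reading protection in kin alone. A producer's own species can tolerate a functional toxin domain without the matching immunity, for reasons unknown, so one gene might protect fully even though both ends work. That would mislead me if I were counting toxins or predicting what another species needs.

But I only need to know what this strain requires against this parent on this agar, and the test measures exactly that. Any built-in tolerance will also be there when we use the plasmid. I expect the two-gene plasmid to protect, and one gene may suffice. I'll run the four competitions and keep the smallest construct that gives full survival.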